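A fly embryologist would naturally assume that the breathless reporter, a standard airway label, will yield airway cells in a sorter. It also lights up the midline and several other tissues. The eye ignores these, but the machine collects them, and their genes enter the airway profile.

Plankton ecologists meet this with primers considered specific to the diatom *Pseudo-nitzschia*. In Arctic water they also amplify another genus, giving a product of plausible size that inflates the species count. In each case, a familiar label admits more than its name implies.

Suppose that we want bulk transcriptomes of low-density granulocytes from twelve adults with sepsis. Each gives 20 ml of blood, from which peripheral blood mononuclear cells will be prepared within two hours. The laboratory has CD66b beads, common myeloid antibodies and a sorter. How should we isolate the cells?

The quickest route would define the sample by a single marker, and any other lineage carrying it would be pooled with the target. The beads would collect as indiscriminately as the embryo sort, while a CD66b purity check, like the plausible product size, would pass the intruders. Their genes would become "neutrophil genes".

In sepsis, the extra cells are monocytic. CD66b beads can capture CD66b-low CD14⁺CD15⁻ cells together with CD66b-high CD14⁻CD15⁺ granulocytes. Monocytes generally yield more RNA: if they were a tenth of the cells and yielded five times as much each, they would supply 36% of it.

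Stain for CD14 as well as CD66b, set positivity with fluorescence-minus-one controls, and sort live, single CD66b-high CD14⁻ cells. Use CD15 only as support, since it can separate the subsets poorly in sepsis, and recheck each product before extracting RNA.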